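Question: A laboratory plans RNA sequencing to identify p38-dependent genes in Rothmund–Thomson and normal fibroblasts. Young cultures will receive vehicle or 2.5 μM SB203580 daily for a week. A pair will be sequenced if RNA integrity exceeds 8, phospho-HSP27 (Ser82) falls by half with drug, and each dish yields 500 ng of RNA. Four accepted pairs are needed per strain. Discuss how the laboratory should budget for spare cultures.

Model answer: The number of spares depends on the rejection rate, and one criterion rejects samples on an indirect sign of drug action. When such a sign can also be generated independently of the target, failure may reflect the kind of cell being tested. Repeats then fail for the same reason, and the few that pass may be unrepresentative.

HSP27 is phosphorylated by p38's substrate MK2, among other kinases. Limited evidence shows that under SB203580 its Ser82 signal declines in normal fibroblasts but can be undiminished in Rothmund–Thomson cells whose p38 is blocked. Why is unknown. The rule could thus exclude every correctly treated patient pair, however many spares were grown.

The laboratory should replace that criterion with a total MK2 blot of cycling sister cultures, well resolved at 45–50 kDa. A pair qualifies when vehicle shows a doublet and drug eliminates the upper, activated band while the lower persists. Spares are then needed only for ordinary culture and RNA losses, and for pairs whose MK2 shift persists or cannot be read.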